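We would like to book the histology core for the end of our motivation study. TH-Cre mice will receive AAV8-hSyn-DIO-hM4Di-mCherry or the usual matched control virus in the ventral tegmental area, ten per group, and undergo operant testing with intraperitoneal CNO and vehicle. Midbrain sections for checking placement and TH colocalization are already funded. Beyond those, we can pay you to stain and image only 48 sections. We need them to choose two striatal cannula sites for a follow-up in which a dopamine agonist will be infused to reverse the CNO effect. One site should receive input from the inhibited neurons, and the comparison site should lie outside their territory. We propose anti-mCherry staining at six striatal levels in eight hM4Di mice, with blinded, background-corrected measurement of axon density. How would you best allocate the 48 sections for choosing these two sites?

Your comparison site is the harder one to choose, because it rests on an absence of signal. I expect almost any reasonable stain to find the dense VTA projection to the accumbens, but calling another region outside the territory requires a label that reveals sparse, thin axons.

In the hM4Di mice, mCherry is fused to a membrane receptor, so its distribution depends on how that receptor is made, transported and degraded. Some does reach terminals, but labeling can be strong in cell bodies and weak in distant axons. An antibody amplifies only what is there, and neither blinding nor background correction recovers an unlabeled fiber. My concern is that a modestly innervated region would look empty and become your comparison site.

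I take your usual control virus to be AAV8-hSyn-DIO-mCherry. That makes free mCherry, which spreads through the cytoplasm and should fill axons more completely, so your control group is also an anterograde tracing experiment. It shares the Cre line, serotype, promoter and coordinates, and should label the same population.

Those are admittedly not the very neurons that were inhibited. But the cannulas will go into new animals, so you need the territory this injection reproducibly reaches, and the funded midbrain sections will show whether spread is comparable between groups. I would not expect CNO exposure or operant testing to redraw that territory. TH-Cre can label some nondopaminergic neurons, but it does so with both viruses, and you are already checking colocalization. Staining the striatum for TH would not help, since it would also show input from untransduced nigral neurons.

Splitting the sections between groups would mostly buy a comparison of labels while halving the better map. Six levels give reasonable coverage, and eight animals let you judge consistency.

I would therefore put all 48 sections into eight mCherry control mice at six levels each, keeping your staining and analysis. Choose mice whose midbrain expression spans that of the hM4Di group, including any spread into the nigra. Then take the consistently densest region as the target, and a well separated region consistently near background as the comparison. I am fairly confident this gives you the more trustworthy pair.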